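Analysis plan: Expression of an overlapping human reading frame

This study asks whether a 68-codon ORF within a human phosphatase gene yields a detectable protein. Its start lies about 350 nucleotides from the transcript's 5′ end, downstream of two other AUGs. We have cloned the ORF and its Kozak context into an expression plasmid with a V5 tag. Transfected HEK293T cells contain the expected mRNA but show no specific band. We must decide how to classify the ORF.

Classification will wait until the leader has been tested. Start recognition can depend on distant native sequence, enough to outweigh competing AUGs, so the present clone may simply be scanned past.

The primary comparison will include that clone, a version carrying all 350 native nucleotides, and the long version with both upstream AUGs mutated. All will share identical 3′ sequences. We will measure protein and mRNA after plasmid transfection. Extracts will supply only a size marker, because a leader advantage can weaken with transfected mRNA and invert in cell-free reactions.

A band restored at similar mRNA levels will count as leader-dependent expression, provided that mutating the ORF's own start abolishes it. In a matched set, we will tag the product of a downstream AUG in another frame. More of that product alongside less microprotein will indicate skipping. An unrelated AUG-free leader of equal length and GC content will distinguish sequence from length.

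This effect rests on evidence from a single gene and may not apply here. If every construct is blank, we will report the protein as undetected and examine stability next.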